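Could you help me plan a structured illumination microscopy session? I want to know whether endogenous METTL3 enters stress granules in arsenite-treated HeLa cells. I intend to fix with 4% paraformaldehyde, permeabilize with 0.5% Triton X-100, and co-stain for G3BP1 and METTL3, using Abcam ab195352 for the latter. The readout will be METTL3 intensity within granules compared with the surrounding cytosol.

Swap in Proteintech 15073-1-AP at 1:100 before booking the microscope. Although ab195352 passes knockdown validation and detects both pools on westerns, it stains little or none of the cytoplasmic METTL3 in cultured cells. Your granules could look empty whatever they contain, and finer resolution won't help.

Back up the cytoplasmic signal by blotting nuclear and cytoplasmic fractions. If you can transfect, see whether anti-Myc staining of Myc-tagged METTL3 gives the same pattern. Then judge granule recruitment from the 15073-1-AP images.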